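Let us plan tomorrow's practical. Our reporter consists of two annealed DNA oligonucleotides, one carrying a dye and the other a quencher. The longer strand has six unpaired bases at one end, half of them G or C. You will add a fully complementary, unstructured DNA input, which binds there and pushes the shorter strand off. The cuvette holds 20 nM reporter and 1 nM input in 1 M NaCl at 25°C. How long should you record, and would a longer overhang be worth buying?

Begin by asking what the duplex is made of. When an input has to push DNA off a PNA strand, the familiar estimates are too hopeful, probably in part because strong PNA–DNA pairs must be broken. At 37°C in 300 mM NaCl, that reaction keeps gaining speed through ten overhanging bases and still only approaches 10⁵ M⁻¹s⁻¹. Both of our reporter strands are DNA, however, and so is the input. The ordinary rules apply.

First, choose a rate constant. All-DNA displacement typically levels off at about six overhanging bases of mixed composition, so take k ≈ 10⁶ M⁻¹s⁻¹. That also answers the purchasing question, because extra bases would gain you little.

Second, check the concentrations. The reporter is in twentyfold excess, so its concentration R hardly changes, and the signal should follow a single exponential. The observed rate is kR, which is 10⁶ multiplied by 2 × 10⁻⁸, or 0.02 per second.

Third, turn that into time. Half the signal appears in 0.69/0.02 seconds, or about 35 seconds. Ninety percent appears in 2.3/0.02 seconds, or about two minutes.

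Fourth, collect the data. Record a baseline, add the input, mix quickly, and read every two seconds for ten minutes. That leaves room for the severalfold variation that is normal between sequences. Run a cuvette without input as well, so that you can see any drift.

Fifth, fit F(t) = F₀ + A[1 − exp(−k_obs·t)], where F₀ is the starting fluorescence and A is the total rise. Divide k_obs by R to obtain your measured rate constant.

Finally, repeat the run with 40 nM reporter. The observed rate should double while the total rise stays about the same, since the input limits the signal. Keep the six-base design, and expect each run to be largely over within a few minutes.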